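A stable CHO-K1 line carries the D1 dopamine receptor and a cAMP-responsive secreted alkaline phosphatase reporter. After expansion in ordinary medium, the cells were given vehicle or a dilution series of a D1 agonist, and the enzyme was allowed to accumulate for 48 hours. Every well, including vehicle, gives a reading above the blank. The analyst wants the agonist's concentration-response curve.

Subtract the mean vehicle reading from each treated reading on the same plate. The justification follows from how the signal builds up.

Over a time t, a well collects enzyme at an average basal rate b, plus a rate s driven by any ligand the cells release. Agonist at concentration c adds a further rate a(c). With assay blank k, the readings are:

Vehicle = k + (b + s)t

Treated = k + [b + s + a(c)]t

Their difference is a(c)t. Because receptor output has a ceiling, a large s leaves little room for a(c), and subtraction cannot recover that lost range. This is the concern in dopamine-producing PC12 cells given D1, which are therefore grown with an antagonist, washed and assayed under reserpine.

Here the host is CHO-K1, an ovary-derived line that does not make and store dopamine. Thus s is zero, and there are no stores to deplete. Promoter leak and any ligand-independent receptor activity belong to b, which cancels.

Ordinary culture was therefore appropriate. Plot the differences against log concentration and fit the usual sigmoid curve.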